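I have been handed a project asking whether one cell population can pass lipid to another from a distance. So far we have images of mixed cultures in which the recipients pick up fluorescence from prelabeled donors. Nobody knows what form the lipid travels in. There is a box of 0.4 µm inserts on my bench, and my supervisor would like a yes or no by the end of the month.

What would a dark well under an insert tell me? The cells might need to touch, or the membrane might have stopped the carrier. Albumin and exosomes fit through, but large microvesicles and lipid droplets may not. I therefore need a route with no membrane from the start.

I will leave labeled, washed donors in dye-free medium for 24 hours, then spin that medium at 300 × g for five minutes. I must keep any floating lipid and check microscopically for stray donors. Sterile filtering, spinning harder, or freezing could cost me the very particles I want to preserve.

Recipients in a 24-well plate will get 500 µL each, beside inserts at the same donor-to-recipient ratio. Other wells will get a 0.4 µm filtered portion or the last donor wash. I will take confocal stacks at 6 and 24 hours.

If only unfiltered medium works, my answer is yes. I would suspect large carriers, though that remains an inference until I isolate and image them. If both routes fail, I will compare direct co-culture before suggesting contact dependence.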